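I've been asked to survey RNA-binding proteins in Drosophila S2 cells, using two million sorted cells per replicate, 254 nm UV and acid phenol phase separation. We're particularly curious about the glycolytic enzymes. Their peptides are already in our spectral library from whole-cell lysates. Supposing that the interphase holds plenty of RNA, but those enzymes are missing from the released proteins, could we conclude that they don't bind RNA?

The obvious fear is that the instrument can't see these enzymes, but our library shows that it can.

What bothers me is that we'd be vouching for a negative with a control that is easier to satisfy than the test. If a few bonds retrieve an entire polymer, it can be recovered handsomely while most of what sat on it washes off.

Our polymer is RNA, and UV probably bonds only a small share of its occupants. An enzyme that binds part of the time could fall below detection, and we'd wrongly call it a non-binder. I could only report "not detected".

In HEK293T cells, mild formaldehyde yields much more protein than UV while staying RNase-dependent and excluding abundant non-binders. I suspect the same of fly cells, but must check. I'll fix with 0.1% for 10 minutes, quench with 125 mM glycine for 5, and blot equal fractions against UV, uncrosslinked and no-RNase preparations. Known fly binders should rise, with H3 and actin absent. If so, I'll survey with formaldehyde, then test any enzyme hits for direct contact using UV on a larger batch.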